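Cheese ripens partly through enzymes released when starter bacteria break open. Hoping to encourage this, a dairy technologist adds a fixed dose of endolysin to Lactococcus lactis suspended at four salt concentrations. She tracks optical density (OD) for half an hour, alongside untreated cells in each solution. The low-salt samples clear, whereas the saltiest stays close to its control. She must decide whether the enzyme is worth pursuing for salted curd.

Lysis curves often have a plateau before their fall, and unfavorable conditions can prolong that plateau beyond an hour without preventing extensive lysis afterward.

**1. Can she reject the enzyme yet?**

No, because she may have stopped during the plateau. She should follow all samples and controls for three hours at minimum. This benchmark has a narrow basis in another enzyme, so she must check that her own curves finish and extend the run if necessary.

**2. How should she summarize the effect of salt?**

She should correct for the untreated cells' decline and fit completed traces with OD(t) = A2 + (A1 − A2)/[1 + exp((t − t0)/τ)]. Here A1 and A2 are the high and low plateaus, t0 marks the middle of the fall, and τ sets its spread. Plotting lag, t0 − 2τ, and maximal rate, (A1 − A2)/(4τ), separately against salt shows whether salt postpones lysis, slows it, or does both.

**3. What would confirm that killing is merely postponed?**

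Colony counts, compared with untreated cells sampled at the same times, would show weak killing at one hour but approach the low-salt result by about three.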